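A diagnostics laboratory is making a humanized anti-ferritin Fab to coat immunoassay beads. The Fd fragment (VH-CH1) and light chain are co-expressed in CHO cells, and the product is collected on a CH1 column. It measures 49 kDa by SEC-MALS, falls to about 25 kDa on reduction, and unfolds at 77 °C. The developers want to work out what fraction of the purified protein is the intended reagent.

Begin with what the cells can secrete. The chaperone BiP ordinarily retains CH1 until light chain arrives. Some humanized heavy chains, however, pair with themselves and leave as stable, disulfide-linked dimers, even when light chain is available.

Now follow such a dimer through the measurements. It contains CH1, so the column captures it. Fd and light chain each weigh about 25 kDa, so exchanging one for the other barely changes light scattering or gels. Its melting temperature is also Fab-like. These data therefore fit almost any Fab fraction, although the homodimer should not be expected to bind ferritin. Useful measurements must distinguish the chains.

1. Establish pairing, which matters most. Sum the chain masses for Fd–light, Fd–Fd and light–light, deduct 2 Da per disulfide, and include modifications. Search for all three by non-reduced intact LC-MS, since reduction erases pairing information.

2. Express Fd alone and purify it identically. Plentiful, clean dimer reveals a susceptible sequence and supplies a standard, but does not measure contamination in the original batch.

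3. Count the chains. Suppose only Fab and Fd dimer are present, with dimer mole fraction d. Each Fab contributes one chain of each kind, and each dimer contributes two Fd chains. Fd is then proportional to (1 − d) + 2d, and light chain to 1 − d. Their molar ratio is R = (1 + d)/(1 − d), giving d = (R − 1)/(R + 1). Measure R by resolving the reduced chains with calibrated responses. A ratio of 1.5 would mean 20% dimer and 80% Fab.

4. If dimer is present, favor correct pairing with more light-chain plasmid. A fivefold excess is worth trying, though evidence for that ratio is limited. Light-chain affinity capture should also remove dimer, but this rests on reasoning alone.

5. Repeat intact mass and ferritin binding after any change. Until pairing is measured, describe the reagent as consistent with Fab, Fd homodimer or both.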